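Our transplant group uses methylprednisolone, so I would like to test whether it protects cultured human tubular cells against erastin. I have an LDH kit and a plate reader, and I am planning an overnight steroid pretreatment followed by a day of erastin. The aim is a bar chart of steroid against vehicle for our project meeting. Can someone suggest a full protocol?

Measure death both early and late in the erastin exposure, with a vehicle comparison each time. The related steroid dexamethasone has opposite effects at different hours in at least one human proximal tubular line: it adds to erastin killing at 16 h and reduces it at 24 h. A one-day endpoint there shows protection and hides the earlier harm. Methylprednisolone may or may not behave likewise, so let the experiment tell you.

1. Seed an early plate and a late plate from the same suspension, so that differences between platings cannot pass for an effect of time.

2. Pretreat both for 16 h with your chosen methylprednisolone concentration or the same amount of solvent. Keep that dose and duration throughout.

3. Add erastin, starting with 5 µM. On each plate, leave some steroid and vehicle wells without it.

4. Include erastin wells with 1 µM ferrostatin-1 and others with 50 µM deferoxamine. You need rescue by each before describing the death as ferroptosis.

5. Read the first plate when killing gets under way and the second when the vehicle-pretreated cells have died extensively. Try 16 h and 24 h, and adjust to the pace of your cultures.

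6. Subtract the medium background and calculate 100 × released LDH / total LDH after lysis, using each condition's own total. Subtract the vehicle percentage from the steroid percentage at each time. A positive difference means sensitization, and a negative one means protection.

7. Complete three independent platings. If the sign changes, report both effects with their hours. If you find only protection, add one earlier reading. For any other result without a flip, add one later reading. Then describe the period you sampled.

For your meeting, draw a pair of steroid and vehicle bars for every time point, and put the hours in your conclusion.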